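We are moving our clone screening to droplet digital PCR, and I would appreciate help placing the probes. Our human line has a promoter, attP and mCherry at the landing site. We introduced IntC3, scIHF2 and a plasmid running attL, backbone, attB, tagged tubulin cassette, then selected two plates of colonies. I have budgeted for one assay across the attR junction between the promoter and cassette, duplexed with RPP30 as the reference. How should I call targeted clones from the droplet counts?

Your plasmid carries attL as well as attB, and that changes which junction to count. IntC3 preferentially recombines the pad with attL, taking the backbone in too. That exchange regenerates attP and attL without making attR, so a targeted clone could read zero in your assay.

First, build a reference by opening the plasmid at attL: promoter, attP, backbone, intact attB, tubulin cassette, attL, mCherry. Then design four short amplicons and normalize each to RPP30.

Call attL entry when the promoter–backbone and cassette–mCherry assays are positive. Call whole-plasmid attB entry when promoter–cassette and backbone–mCherry are positive. Call insertion of a backbone-free circle when promoter–cassette and cassette–mCherry are positive. In a pure clone with one insert, the two junction concentrations should be about equal.

Run all four from the outset, since the preference has had little testing across loci and cell lines. Subclone your candidates, sequence both ends, and verify the internal order. Junction counts can miss tandem copies, so finish with a Southern fragment reaching into flanking DNA.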